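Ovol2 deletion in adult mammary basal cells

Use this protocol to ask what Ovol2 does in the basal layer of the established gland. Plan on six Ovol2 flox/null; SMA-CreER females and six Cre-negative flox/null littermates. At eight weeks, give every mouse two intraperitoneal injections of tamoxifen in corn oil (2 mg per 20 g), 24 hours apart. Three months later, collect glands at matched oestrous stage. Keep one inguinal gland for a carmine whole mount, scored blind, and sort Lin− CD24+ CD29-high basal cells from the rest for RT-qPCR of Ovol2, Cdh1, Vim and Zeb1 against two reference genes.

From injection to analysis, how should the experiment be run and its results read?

Run the experiment as written, and read differences between genotypes as effects of deleting Ovol2 in the basal layer. Inject both groups together, stage by vaginal cytology at collection, and process littermates side by side with identical sorting gates. Score ductal length and branching blind, normalise expression to both reference genes, and treat each mouse as one replicate.

Read Ovol2 first, using an amplicon in the floxed region, because its reduction shows how much deletion is present at harvest. If it is clearly reduced, lower Cdh1 with higher Vim and Zeb1 indicates a shift towards a mesenchymal state, while unchanged markers argue against a large shift. The whole mounts show whether ductal architecture also changes.

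Could luminal deletion contribute? That would require luminal cells to express the driver or arise in numbers from deleted basal cells. Within the mammary epithelium, SMA is confined to the basal layer, and the two lineages essentially maintain themselves separately in the undisturbed adult gland. Induction at eight weeks therefore supports assigning the epithelial deletion to basal cells.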